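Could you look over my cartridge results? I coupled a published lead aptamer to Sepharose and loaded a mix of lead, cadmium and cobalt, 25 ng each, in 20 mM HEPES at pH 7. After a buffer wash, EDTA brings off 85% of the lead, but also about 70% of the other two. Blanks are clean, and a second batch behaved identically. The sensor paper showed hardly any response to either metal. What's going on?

Most likely the DNA is acting as a cation exchanger. In HEPES alone, little competes for the phosphate backbone, so all three metals stick. The sensor probably reported lead-induced folding, which would miss this binding.

Switch to 5 mM magnesium chloride alone at pH 6.0, checking the pH after spiking. Magnesium probably occupies the nonspecific sites. Run three cartridges, with aptamer, control oligo and blocked Sepharose without DNA. For 30 mg of sorbent, condition with 5 mL, load 1 mL and wash with 5 mL, all in this medium at 4 °C. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, pausing seven minutes each, and measure every fraction.

1. If cadmium and cobalt wash off and only the aptamer keeps lead, it was nonspecific binding. If the control keeps much over 10%, lengthen the wash or try calcium.
2. If the DNA-free resin holds metals, the support contributes, especially if it was NHS-activated, since hydrolysis leaves carboxyl groups. Try washing at pH 5.5, or change the coupling chemistry.
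3. If aptamer and control both lose lead, the aptamer may not be folding. Refold it in the paper's exact buffer, and try a longer spacer or attachment at the other end.

If yours is a G-quadruplex aptamer, use poly-T as the control, since a scramble may still fold. Keep potassium salines out, as they can leave lead on control DNA. Should no wash separate the metals, try another aptamer or a crown ether lead resin.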